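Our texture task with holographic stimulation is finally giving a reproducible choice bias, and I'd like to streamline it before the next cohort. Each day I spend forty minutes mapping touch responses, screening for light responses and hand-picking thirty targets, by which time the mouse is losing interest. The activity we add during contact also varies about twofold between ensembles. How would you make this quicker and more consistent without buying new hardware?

I'd map once per mouse, reuse the same cells, and let a script build ensembles matched on measured light and touch responses. Daily setup could then take around ten minutes.

1. Run a separate mapping session. Collect about 20 trials per texture and 10 to 15 photostimulation trials per candidate, and save a reference image and ROIs.

2. Automate selection. Filter for reliable light responses, rank by texture selectivity, then swap cells until the thirty-target ensembles have similar spatial spread, summed light responses and shares of strongly touch-driven cells. In layer 2/3 barrel cortex, those cells tend to add their full light response during contact, while inhibition trims what the others add. Check whether your weak ensembles had fewer of them.

3. Calibrate whole ensembles during contact with each texture, since individual responses won't add perfectly. Compare stimulation plus touch with touch alone, and adjust membership or power, within your established limits, until added activity agrees to about 20%.

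4. Each day, register to the reference, update coordinates, and fire each hologram about ten times. Replace cells only after repeated failures, and save rewards for the task.

5. Remap weekly, after behaviour, to catch tuning drift, and keep ranked reserves.

If weak targets cluster at the field edges, correct for SLM diffraction efficiency first, as that could explain much of the twofold spread. If cells are hard to track, use each day's post-task mapping to choose tomorrow's targets.

Try this on a current mouse before the new cohort, keeping pulse timing unchanged and matching to an activity level that already biases choice.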